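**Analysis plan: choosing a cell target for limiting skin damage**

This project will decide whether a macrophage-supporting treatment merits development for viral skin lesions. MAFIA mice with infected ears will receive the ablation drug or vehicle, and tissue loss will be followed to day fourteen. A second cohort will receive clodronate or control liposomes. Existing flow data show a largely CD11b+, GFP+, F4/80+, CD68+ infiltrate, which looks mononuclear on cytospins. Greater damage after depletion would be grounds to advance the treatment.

The decision depends on which cells are removed. The existing profile also fits Ly6G+ cells that are probably not monocyte-derived, can dominate after the first week and can themselves limit tissue loss. Either depletion method may remove around three quarters or more of local CD11b+ cells, so agreement between them would not single out macrophages.

**Cell counts.** We will add Ly6C and Ly6G (1A8) and count Ly6C+Ly6G− and Ly6C+Ly6G+ cells per ear among CD11b+ singlets lacking CD19, CD90 and NK1.1. Every arm will be sampled on days four, eight and fourteen. Separate CX3CR1 reporter mice will help assess origin.

**Additional arms.** We will include anti-Ly6G and isotype treatments. Because the depleting antibody can mask Ly6G staining, cell loss will also be checked using Ly6C, scatter and total CD11b+ counts.

**Decision rule.** If broad depletion removes both subsets, increased damage alone will not justify advancement. Similar damage after anti-Ly6G, with monocytes preserved, will point to Ly6G+ cells. If Ly6G+ cells are rare, or their verified removal has little effect, monocytes/macrophages remain a reasonable target.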